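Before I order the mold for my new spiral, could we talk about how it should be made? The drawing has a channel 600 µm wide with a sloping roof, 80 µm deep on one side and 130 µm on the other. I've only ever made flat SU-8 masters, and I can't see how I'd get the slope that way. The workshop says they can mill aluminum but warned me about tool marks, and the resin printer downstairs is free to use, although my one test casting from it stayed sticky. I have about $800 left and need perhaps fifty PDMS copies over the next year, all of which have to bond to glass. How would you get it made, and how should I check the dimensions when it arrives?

I would have it milled in aluminum. Standard SU-8 processing won't give you that slope, while a metal mold will easily survive fifty castings. An in-house job may well fit your budget, but get a quote and try to reserve a third for a recut.

1. Draw the channel as a raised ridge with a top sloping about 4.8 degrees. Label the deep side, usually the outer wall, and remember that the casting is a mirror image. Ask whether they can hold ±5 µm on height and ±10 µm on width, and whether their cutter fits the outlet fork.

2. Specify the finish on the surrounding floor, because it forms your bonding face. Aim for Ra of 0.1 µm or better, using fine finishing cuts and light polishing with the ridge protected. Faint marks on the ridge matter less.

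3. Order a short test arc with the fork first. Cast it, plasma bond it to glass and leak test it above your expected working pressure.

4. When the mold arrives, measure both edge heights and the width on every turn and at the fork, ideally by optical profilometry. Alternatively, cut thin, perpendicular slices from a casting and photograph them against a stage micrometer.

5. Degrease the mold thoroughly, cast 10:1 PDMS and cure for about four hours at 65°C. Test one bonded chip at 1.5 times your working flow, then with beads matching your cell sizes, before making the rest.

Keep your best early casting unbonded so that you can make a backup epoxy mold from it. If the test piece won't bond even after polishing, get a quote from a specialist micromilling shop.

Use the printer only for layout trials. The stickiness was probably resin residues inhibiting the PDMS cure, which thorough washing, UV post-curing and baking often fix. However, typical 25 to 50 µm layers would turn your slope into one or two steps.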